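To learn how well a compound grips a bacterium's outer lipids, chemists watch it dislodge a fluorescent marker. Soap-like compounds complicate the job, because past a certain dose the light fades again. The marker is probably being caught and dimmed in tiny mixed clusters.

Cell biologists meet a similar reversal with plant extracts. A little can make gut cells leaky while a lot appears harmless, possibly because the offending ingredients precipitate. For both kinds of water-avoiding material, the biggest dose can understate the effect.

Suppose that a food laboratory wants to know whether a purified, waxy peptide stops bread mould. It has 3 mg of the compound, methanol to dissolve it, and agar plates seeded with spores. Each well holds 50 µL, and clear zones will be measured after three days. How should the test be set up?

A waxy compound belongs in the same company, so a generous helping might suppress its own result. The clear zone is the counterpart of the light or the leakage, and its absence could cost the laboratory a useful preservative.

Against bacteria, a hydrophobic peptide's zone can peak at a small dose and disappear at ten times more. The cause is unknown, and with mould it remains a suspicion. To settle it, load 0.05, 0.5, 5, 50 and 100 µg in equal volumes from one stock. If any well inhibits, use twofold steps to trace both ends of the active range, and report every dose, including the blanks.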